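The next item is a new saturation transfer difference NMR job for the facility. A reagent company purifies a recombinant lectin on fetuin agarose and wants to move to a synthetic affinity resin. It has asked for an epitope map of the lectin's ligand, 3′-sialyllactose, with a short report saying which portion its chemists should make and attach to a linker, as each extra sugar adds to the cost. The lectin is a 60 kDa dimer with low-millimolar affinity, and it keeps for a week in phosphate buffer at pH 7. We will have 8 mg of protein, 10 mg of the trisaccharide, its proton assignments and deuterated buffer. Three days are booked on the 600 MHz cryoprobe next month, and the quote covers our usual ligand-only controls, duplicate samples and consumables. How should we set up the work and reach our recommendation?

Low-millimolar binding usually means fast exchange, which suits saturation transfer, and material is ample. At 20 micromolar dimer and 2 millimolar ligand, a tube takes about 0.7 mg of each. A week's stability covers the booking if the protein arrives fresh, and our ligand-only controls will reveal direct irradiation.

Suppose, then, that the sialic acid lights up, the galactose is weaker and the glucose is faint. We would be tempted to recommend sialic acid alone. But the map reports closeness to protein protons, and we could see the same pattern if galactose supplied essential hydrogen bonds through hydroxyls that are invisible in deuterated buffer. With affinity already weak, losing those could leave the company with a resin that holds nothing. We cannot say how likely that is, and duplicates would not tell us. We need to see whether the smaller piece binds. Free sialic acid would be a poor test because it is mostly the beta anomer, whereas the ligand is alpha-linked.

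Relaxation could also shape that pattern. Slowly relaxing protons accumulate more saturation, so a single long irradiation can make a modest contact look dominant. Initial build-up slopes largely remove that bias, and we have the instrument time.

So we will map the duplicates from slopes over about five saturation times between 0.5 and 4 seconds. We will also order methyl alpha-sialoside and lactose now, clearing the small cost with the company, and titrate one into each tube up to roughly 20 millimolar, following resolved trisaccharide signals. If a fragment displaces the ligand as expected for comparable affinity, we recommend it, with the linker at its anomeric position provided the map suggests room there. If neither does, we recommend sialyl-galactose as a candidate for a trial resin when glucose is faint, and the whole trisaccharide when it is not.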